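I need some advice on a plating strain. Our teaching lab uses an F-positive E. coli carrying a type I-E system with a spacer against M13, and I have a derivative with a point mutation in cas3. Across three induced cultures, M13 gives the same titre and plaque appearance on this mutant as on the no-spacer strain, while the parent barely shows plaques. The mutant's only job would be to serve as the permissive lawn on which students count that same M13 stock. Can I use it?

A hasty verdict would reject this strain because plaques cannot prove that its interference is gone. That would cost you a week answering a question your class does not depend on.

The concern is real when someone wants to call a mutant dead. Partial defence can vanish in a plaque assay, probably because the phage gets many rounds of infection in which to overcome it. The remedy then is to compare target, escape-mutant and empty plasmids by transforming pre-induced cells. Your lawn, though, only has to let this phage form countable plaques, and you have measured exactly that.

Use the mutant, and proceed as usual. Grow and induce it as you did for your checks. Have students plate tenfold dilutions, choose plates with well-separated plaques, and divide the count by the volume plated and the dilution fraction. Ten microlitres of a millionfold dilution, for example, means dividing by 0.01 mL and by 0.000001. Include one no-spacer plate as a routine reference, and label the strain as permissive for M13 under these conditions.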